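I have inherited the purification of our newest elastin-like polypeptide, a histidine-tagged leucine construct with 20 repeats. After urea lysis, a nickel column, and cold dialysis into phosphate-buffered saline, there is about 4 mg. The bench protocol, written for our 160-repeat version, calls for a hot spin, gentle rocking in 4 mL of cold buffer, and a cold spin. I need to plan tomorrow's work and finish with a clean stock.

I am tempted to assume that the smaller protein will dissolve more easily, but short leucine chains can stay aggregated in cold buffer that readily dissolves long ones. Rocking at 1 mg/mL could leave my product in the discarded pellet.

The changes that count are keeping it warm very briefly and sonicating before the cold spin. After the nickel column, one cycle may be enough. I will heat only until it aggregates, spin immediately, and carry the pellet back on ice.

Using 12 mL for both heating and ice-cold resuspension keeps me below 0.4 mg/mL. Volume alone may not rescue precipitate, so the suspension gets at least 30 minutes in a bath sonicator kept full of ice.

Next I will spin a small aliquot cold and run both fractions on a gel. If my band is in the pellet, the batch gets more cold buffer and another sonication. That check matters because other labs report mixed outcomes. Any concentrated frozen stocks will be labeled for sonication after thawing.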